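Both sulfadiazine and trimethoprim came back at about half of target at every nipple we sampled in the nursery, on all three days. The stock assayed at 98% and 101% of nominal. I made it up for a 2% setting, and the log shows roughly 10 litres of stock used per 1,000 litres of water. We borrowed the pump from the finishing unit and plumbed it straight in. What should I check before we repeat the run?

The pump is almost certainly dosing at 1%. Ten litres per 1,000 is half the 20 litres you planned for, which matches both drugs being at half target from good stock. Most likely it is still on the finishing unit's setting, or is a fixed 1% model, so check the dial and rating plate first.

If it already reads 2%, look for a partly open bypass, then compare its minimum flow with nursery demand, since weaners may draw too little to drive a finisher pump reliably. After that, check for worn seals, a sticking check valve, a blocked strainer or air in the suction tube.

To tell these apart, prime the pump, put its suction tube in a measuring cylinder and run off 10 litres downstream. At 2% it should take 200 mL. Try both a brisk flow and a trickle. Falling short only at a trickle suggests you need a smaller pump, while falling short at both points to the bypass or a service.

If it is fixed at 1%, double the stock strength, provided the product stays dissolved or evenly dispersed. Before repeating, flush medicated water through to the farthest nipple and assay it, then check stock use against the water meter daily.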